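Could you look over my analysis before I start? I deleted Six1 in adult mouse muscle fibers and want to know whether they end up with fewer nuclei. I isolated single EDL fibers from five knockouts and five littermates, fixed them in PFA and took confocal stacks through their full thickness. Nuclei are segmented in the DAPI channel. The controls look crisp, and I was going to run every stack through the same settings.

The usual approach is to set detection on controls and apply it to everything, and its weakness is that controls only prove you can see normally labeled cells. If a deleted regulator drives expression of the marker being counted, mutant cells can fade below threshold and be scored as lost. That would be a real concern if you were counting PAX7-positive progenitors lacking SIX proteins.

Your counts, however, come from DAPI. It binds DNA, so a nucleus does not need to express any SIX1 target to be seen. Go ahead with your common settings.

Code the files so that you are blind to genotype, and exclude damaged or hypercontracted fibers by the same rule in both groups. Segment in three dimensions, checking a few stacks by eye for merged nuclei and for cells stuck to the fiber surface. Divide each count by the length of fiber imaged, average within each mouse, and compare the groups with the mouse as the replicate. You can read a lower value as fewer nuclei per unit length.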